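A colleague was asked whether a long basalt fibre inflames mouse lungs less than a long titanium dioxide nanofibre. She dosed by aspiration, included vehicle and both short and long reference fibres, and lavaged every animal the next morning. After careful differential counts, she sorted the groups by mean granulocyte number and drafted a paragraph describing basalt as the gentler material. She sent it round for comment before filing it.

The counting is sound, but it cannot yet support the word "gentler". Lavage samples loose cells in the airspaces that saline reaches. Long mineral fibres can leave tissue thickened and congested, possibly preventing cells from washing out, so a badly inflamed lung can yield the smaller count. How often this reverses a ranking is unknown.

She should look at her recovery volumes and long reference group, although neither can clear the basalt. The decisive step is to repeat the dosing, controls included, with some mice in each group reserved for histology at the same hour as lavage. Their unwashed lungs should be instilled with 10% formalin, and every lobe sectioned and stained with haematoxylin and eosin. Someone unaware of the groups should score infiltrates, early granulomas and interstitial thickening against agreed criteria.

If basalt is lower on both measures, her order stands for acute inflammation. If its lesions are severe despite modest counts, she should present both findings, flag a probable undercount and leave the comparison unresolved.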